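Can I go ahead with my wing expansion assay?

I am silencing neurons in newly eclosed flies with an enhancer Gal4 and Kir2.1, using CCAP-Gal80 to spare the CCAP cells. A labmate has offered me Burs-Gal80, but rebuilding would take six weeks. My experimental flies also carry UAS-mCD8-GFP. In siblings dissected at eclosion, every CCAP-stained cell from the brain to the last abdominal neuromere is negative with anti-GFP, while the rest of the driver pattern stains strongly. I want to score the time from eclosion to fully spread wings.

Yes, go ahead with the stock you have.

Swapping lines is useful when the obvious Gal80 fails to keep up with Gal4 in the cells you want to protect. That happens with CCAP-Gal80 and MIP-Gal4 in abdominal neuromeres 1–4, where Gal80 driven by a co-expressed bursicon gene does better. The warning sign is reporter lingering in peptide-positive cells.

You have looked for that sign in the right animals. They carry your own driver and insertions, they are at the stage you will score, and the CCAP cells lack GFP throughout the nervous system. The strong signal elsewhere shows that the stain worked and that Gal4 remains active in your targets. Rebuilding would solve no problem, and Burs-Gal80 could uncover any CCAP cells in your pattern that lack bursicon.

Collect flies as they emerge, place them in identical chambers, and film until the wings are spread. Include parental controls and the driver with Kir2.1 but no Gal80, and count failures to expand separately. You can describe the CCAP population as spared and show your staining in support.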